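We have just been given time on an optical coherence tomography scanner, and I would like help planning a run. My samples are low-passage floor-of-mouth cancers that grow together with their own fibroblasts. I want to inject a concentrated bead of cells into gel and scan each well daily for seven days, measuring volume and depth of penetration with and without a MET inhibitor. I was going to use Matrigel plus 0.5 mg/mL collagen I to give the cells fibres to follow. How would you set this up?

I would drop the collagen. It activates fibroblasts, which haul on the fibres and can collapse the gel around day five. Scanning in three dimensions will not rescue the measurement, since contraction compresses the cell mass and moves the surface from which you measure depth. A smaller dose is not known to be safe. Use a stable gel and supply the invasive stimulus in the medium.

1. Culture cancer-associated fibroblasts, ideally myofibroblastic and near passage four, in DMEM/F12 with 10% fetal bovine serum. At 80–90% confluence, harvest the medium, spin it and pass it through a 0.22 µm filter. Pool it and freeze it at −80°C.
2. Combine this 1:1 with complete Endothelial Cell Growth Medium 2. Do not substitute low-serum DMEM, which will not maintain the fibroblasts.
3. Coat each well of a 96-well imaging plate with 30 µL of pure 4 mg/mL Matrigel and allow two hours for setting.
4. Add another 10 µL and, while it is still liquid, inject 5,000 cells in 5 µL into the middle. Keep them together, as scattered cells form small, sluggish structures.
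5. Cover with the mixed medium, containing inhibitor or vehicle. Renewal every two to three days is sensible, although that interval is untested.
6. At each scan, record volume and depth. From the top view, also record area and perimeter²/(4π × area), which rises above one as the outline becomes irregular.
7. Finish by staining for E-cadherin and vimentin to verify that both cell types remain. Do not count cells carrying both markers as fibroblasts, since they may be tumour cells in partial epithelial–mesenchymal transition.

Experience with this recipe is narrow, and drug testing has relied on surface seeding. Pilot your embedded version with untreated wells from each patient for the full week, looking for a retreating gel edge or fibroblasts spreading across the plate bottom.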